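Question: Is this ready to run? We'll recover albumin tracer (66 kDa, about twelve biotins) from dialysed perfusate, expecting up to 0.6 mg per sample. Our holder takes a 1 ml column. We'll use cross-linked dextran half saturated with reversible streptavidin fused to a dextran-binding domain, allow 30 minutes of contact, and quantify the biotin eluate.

Best answer: Check any design that combines a capped volume with a large tether on every binder. Tethers probably occupy enough surface to keep binder numbers low, however well each one performs.

Your dextran-binding fusion holds about 0.5 mg of albumin per ml at saturation, and half saturation leaves about 0.25 mg. Richer samples will all read near that ceiling, so you'll underestimate the tracer and flatten real differences.

When the bed can't grow, rank resins by ligand density times targets per ligand. Amine coupling offers around 15 nmol/ml × 1, twice the saturated fusion's 5 × 1.5. Couple the streptavidin at 1 mg per ml of agarose and expect about 1 mg of capacity. Overload one column to verify this, measuring flow-through, washes and eluate, and go ahead if 0.6 mg is within 80% of capacity.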